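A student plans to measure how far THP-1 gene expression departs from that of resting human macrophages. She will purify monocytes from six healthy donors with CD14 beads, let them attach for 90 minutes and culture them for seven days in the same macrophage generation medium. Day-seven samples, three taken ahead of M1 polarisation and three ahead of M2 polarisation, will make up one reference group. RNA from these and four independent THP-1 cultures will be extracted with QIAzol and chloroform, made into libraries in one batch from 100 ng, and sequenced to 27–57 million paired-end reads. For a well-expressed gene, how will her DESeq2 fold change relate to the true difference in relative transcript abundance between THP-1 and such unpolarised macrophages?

The reference group combines samples labelled as preceding M1 and M2 polarisation, which raises the question of whether they are really one population. Pooling would mislead if the two sets had already been treated differently, for example with GM-CSF in one and M-CSF in the other. Here, all six undergo the same purification, attachment and seven days in the same medium, and are collected before any polarising stimulus. What was planned for the cultures afterwards cannot affect their RNA. Extraction is also shared, and the libraries are made in one batch.

The remaining differences are ordinary donor and culture variation. A modest offset between the two sets would be averaged into the reference mean and slightly increase the estimated dispersion, with little effect on the fold change. Pooling them as six biological replicates is appropriate.

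At 27–57 million reads, a well-expressed gene has little counting noise, and DESeq2's size factors correct for the roughly twofold range in depth. Gene length largely cancels because the same gene is compared across groups, and any fold-change shrinkage will be slight for a precisely measured gene.

Her fold change should therefore closely approximate the true difference in relative transcript abundance, in both direction and size. A transcript that is truly four times as abundant in THP-1 should give a log2 fold change near +2, with uncertainty set mainly by variation among donors and cultures.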